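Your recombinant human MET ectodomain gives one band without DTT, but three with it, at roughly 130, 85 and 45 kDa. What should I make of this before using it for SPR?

This looks like a mixture of processed and unprocessed MET, which is common in recombinant preps. Furin cuts within the Sema domain, giving an alpha chain (your 45 kDa band) and the extracellular beta chain (85 kDa). These stay disulfide linked, so without DTT they run with the uncleaved precursor (130 kDa). Overexpression often outstrips the cells' furin.

For most SPR work I'd use it, since both forms can bind HGF. Before you start:

- Estimate the cleaved fraction by densitometry of the reduced lane, and keep to one batch for comparisons.
- Run size exclusion, especially if MET is the analyte, because aggregates distort kinetics.
- Confirm activity with HGF or a known antibody. I'd capture MET by its tag at low density and run in HEPES buffered saline with 0.05% Tween 20. HGF sticks to dextran, so watch the reference channel and try 300 mM NaCl if needed.

If your binder recognises the region around the cleavage site, or you need uniformly mature receptor, treat a small sample with furin in buffer containing 1 to 2 mM calcium. Loss of the 130 kDa band as the other two strengthen confirms the assignment, and you can then scale up and repeat size exclusion. For future preps, cotransfect furin at around 10 to 20% of total DNA.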